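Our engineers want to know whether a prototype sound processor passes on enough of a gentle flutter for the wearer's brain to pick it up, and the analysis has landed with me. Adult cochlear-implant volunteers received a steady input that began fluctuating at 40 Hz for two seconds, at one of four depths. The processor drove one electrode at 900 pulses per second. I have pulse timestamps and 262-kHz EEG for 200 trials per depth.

I could wrongly condemn this processor by scoring the cortical response to flutter onset. That response is usually missing below full depth even when the envelope is encoded, so a growth curve would exaggerate the depth needed. The better evidence is the 40-Hz steady-state response during the flutter.

I could also wrongly approve it, because electrical artifact can test significant. I'll take the opposite mastoid against Cz and, before filtering, bridge each pulse linearly from −100 to +900 µs. Then I'll request five-minute, full-depth runs at 34, 37, 40 and 43 Hz from everyone. Dividing the slope of unwrapped phase lag, in degrees per hertz, by 360 should give 0.030–0.050 seconds. Anyone near zero is unmeasurable.

For the others, I'll reject the 5% of flutter segments with the largest swings and apply Hotelling's T² to the complex 40-Hz coefficients. The shallowest depth with p < 0.05 bounds the encoding threshold from above.

This approach has little support across devices, so I'll inspect the prototype's artifact duration myself. Audibility needs a listening test.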